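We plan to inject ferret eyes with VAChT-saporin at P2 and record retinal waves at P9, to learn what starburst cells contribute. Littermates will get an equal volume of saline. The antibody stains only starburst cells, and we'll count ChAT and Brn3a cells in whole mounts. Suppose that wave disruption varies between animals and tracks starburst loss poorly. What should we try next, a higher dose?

Injection injury is the usual suspect, but your saline littermates get the same needle and volume, so they will show how much variation that produces.

I would look instead at how the lesion is defined. You infer what dies from what stains, and then count only near the target. Staining reports binding in fixed tissue, while killing depends on uptake and vulnerability in living, developing cells. A toxin can therefore remove a population that nobody thought to count.

Your two stains leave out horizontal cells, at the outer edge of the inner nuclear layer. In neonatal ferrets, VAChT-saporin can deplete these as severely as starburst cells, while most ganglion cells survive and photoreceptors look normal. The evidence is limited, and neither the mechanism nor the effect on waves is known, but you could be treating a mixed lesion as a pure one.

Before raising the dose, survey the whole depth of the retina. Cut vertical sections at P9, match eccentricity, and stain for ChAT, calretinin and Brn3a, with DAPI for thickness. Count each class separately per millimeter, picking out calretinin-positive horizontal cells by position and shape. Calculate loss as 1 − (treated density / control density), with animals as replicates, and confirm any horizontal cell deficit with calbindin. If it is substantial, attribute the altered waves to the treatment, and make your next experiment an independent, more selective manipulation of starburst cells.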